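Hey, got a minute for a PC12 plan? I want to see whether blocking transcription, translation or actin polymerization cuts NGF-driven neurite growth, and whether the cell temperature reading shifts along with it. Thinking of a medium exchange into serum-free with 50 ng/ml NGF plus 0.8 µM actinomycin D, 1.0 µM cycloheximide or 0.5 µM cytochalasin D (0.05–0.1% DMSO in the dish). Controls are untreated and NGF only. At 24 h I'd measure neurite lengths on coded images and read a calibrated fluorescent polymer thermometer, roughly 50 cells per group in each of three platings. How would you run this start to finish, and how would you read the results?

I'd plate the cells sparsely on collagen or polylysine, let them attach overnight, and give every dish the same serum-free exchange. Add the inhibitors about 30 minutes before NGF and leave them in. At 24 h, take coded images, score neurite length and the fraction of cells with a neurite longer than the soma, and read the thermometer with identical loading, medium and stage temperature across groups. Summarize by plating.

DMSO could affect outgrowth, but it would have to suppress it substantially to mimic these drugs. That is unlikely at 0.05–0.1%, well below the percent range where trouble usually appears. Bringing all dishes, including controls, to 0.1% settles it without adding a group.

Cell health deserves a check, because a day of actinomycin D can start apoptosis, and the serum-free cells without NGF will also be stressed. Use a viability stain and score only attached cells with intact nuclei. Scattered deaths won't change the result, but widespread death would make that arm uninterpretable and call for a lower dose.

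The thermometer needs more caution, since polymer probes can respond to their ionic and macromolecular surroundings. Ordinary metabolic heat should warm a whole cell by far less than a millikelvin, so even a small environmental effect could dominate a shift. Calibrate against stage temperature in cells under each treatment, using lifetime or a ratio, and report differences as apparent temperature.

I'd go ahead. Expect short but measurable neurites with NGF at 24 h, few without it, and reduced growth with all three inhibitors, perhaps only partially with 1 µM cycloheximide. In viable cells, that supports a need for transcription, translation and actin polymerization. If the thermometer reading rises with NGF and that rise shrinks with the inhibitors, it tracks differentiation, but this would not show that heat drives growth. Less growth with an unchanged reading would mean no detectable link.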